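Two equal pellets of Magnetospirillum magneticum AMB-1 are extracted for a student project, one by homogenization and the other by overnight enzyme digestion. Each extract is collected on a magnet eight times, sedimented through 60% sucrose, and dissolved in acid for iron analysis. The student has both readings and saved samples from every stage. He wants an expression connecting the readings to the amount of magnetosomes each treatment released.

Both purification steps select for properties that unbroken AMB-1 cells can share with magnetosomes, so those cells may reach the acid too.

Let a pellet contain iron T, with a fraction f in magnetite, and let a fraction u of its cells stay whole. Lysed cells lose their other iron during washing. At particle recovery r, they contribute rTf(1 − u). Whole cells keep all their iron and, at recovery kr, contribute krTu. Dividing the sum by the first term gives:

Measured iron / free magnetosome iron = 1 + ku/[f(1 − u)].

Because f may be only 0.25–0.45, each recovered survivor counts for two to four lysed cells. Setting u = 0.10 and k = 1 gives an overstatement of roughly 25–45%, so the less effective treatment can win.

The student should obtain u from counts with a permeant DNA stain before and after lysis, evaluate k from 0 to 1, and discount gaps within the resulting range. This model remains unvalidated, so he should also look for cells by electron microscopy and, if any appear, disrupt, repurify and see whether iron falls more than with washing alone.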